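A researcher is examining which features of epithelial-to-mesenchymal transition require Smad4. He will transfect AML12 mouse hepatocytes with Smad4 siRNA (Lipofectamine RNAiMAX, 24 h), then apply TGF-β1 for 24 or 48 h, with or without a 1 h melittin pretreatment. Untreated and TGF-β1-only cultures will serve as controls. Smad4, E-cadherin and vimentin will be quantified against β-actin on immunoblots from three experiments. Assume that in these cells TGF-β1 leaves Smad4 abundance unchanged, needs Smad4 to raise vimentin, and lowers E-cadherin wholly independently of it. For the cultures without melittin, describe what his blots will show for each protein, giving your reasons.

An siRNA directs cleavage of its matching mRNA, after which the existing protein declines through turnover and cell division. Knockdown is usually substantial by 24 to 48 hours and lasts several days, covering both harvests here, at 48 and 72 hours after transfection begins. TGF-β1 still activates its receptors in these cells, so responses that require Smad4 are weakened while the others proceed.

The controls are untransfected, so one might ask whether the lipid, or any siRNA at all, could alter Smad4. To change the predicted pattern, that effect would have to rival a targeted knockdown, which typically removes roughly 70 to 90% of the protein. At ordinary doses there is no reason to expect such a shift in a constitutively expressed protein like Smad4, so the predictions follow from the stated assumptions.

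**Smad4** will be similar in the untreated and TGF-β1-only cultures, because TGF-β1 does not change its abundance. In the siRNA-treated cultures, the band will be much fainter at both times, though probably still detectable.

**Vimentin** will be low in untreated cells and will rise with TGF-β1 alone, probably further at 48 hours than at 24. Because this rise requires Smad4, the knockdown cultures will stay close to the untreated level, with any small increase reflecting residual Smad4 or cells that escaped transfection.

**E-cadherin** will be strong in untreated cells and will fall with TGF-β1, probably further by 48 hours. It will fall just as much in the knockdown cultures, because its loss does not involve Smad4.

With β-actin even across the lanes, the blots will show two features of the transition coming apart: Smad4-depleted cells still lose E-cadherin in response to TGF-β1 but largely fail to gain vimentin.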